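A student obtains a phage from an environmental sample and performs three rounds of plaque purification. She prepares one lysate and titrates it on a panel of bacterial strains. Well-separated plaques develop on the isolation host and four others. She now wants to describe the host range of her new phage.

1. What would a hasty report get wrong?

It would credit five hosts to one phage without evidence. Unrelated phages can remain together through purification, so the range belongs to the stock.

2. What should she check?

She should look for multiple genomes by de novo assembly and multiple particle types by electron microscopy, then identify each host's plaques by genome-specific PCR against uninfected lawn controls.

3. If two phages appear, which genome fits which particle?

The ratio of tape measure gene lengths should approximate that of tail lengths. This gives a provisional match when tails differ well beyond measurement scatter.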